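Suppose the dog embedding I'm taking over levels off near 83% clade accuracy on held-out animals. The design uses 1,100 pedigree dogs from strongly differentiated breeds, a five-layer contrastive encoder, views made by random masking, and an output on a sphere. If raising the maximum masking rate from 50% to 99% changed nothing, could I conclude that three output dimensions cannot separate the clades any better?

That comparison varies the amount of one kind of corruption, and at either amount the network knows which entries to trust. Wherever the trusted entries are exact copies, matching can probably be done by individual fingerprint. Turning up the dose would leave that route open, so a plateau needn't mean that capacity has run out.

Here the unmasked SNPs never disagree between views, whereas a new dog differs from its relatives at many visible sites. I would be underrating the sphere and blaming it for the augmentation. On such breeds, masking alone leaves about four times the error that allele flipping does, at either masking maximum.

So no, I couldn't conclude that. I must first retrain with unflagged flips as the main corruption, moving homozygotes to 1 and heterozygotes to 0 or 2 equally. I'll draw each view's rate uniformly up to 0.99, regardless of biological realism, and mask only afterward, as an extra. With the architecture unchanged and several seeds, three-neighbor accuracy should rise well beyond a point if masking was the limit.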